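Read hastily, a drop in sucrose preference after an injection says that mice have lost interest in reward. Actually they may drink just as much sucrose and more water, probably from stress. The total underneath the fraction grows, and so the score drops.

Urine chemistry offers the reverse. Concentrations are divided by osmolality, a measure of how concentrated the urine is. Heavy drinking lowers it, so any signal that fails to dilute seems to climb. Both times, only the divisor moved.

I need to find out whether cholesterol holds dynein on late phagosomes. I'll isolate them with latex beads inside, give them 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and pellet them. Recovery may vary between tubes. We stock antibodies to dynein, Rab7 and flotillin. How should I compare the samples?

Uneven recovery tempts me to divide by something in the treated membrane, but anything that the treatment removes will inflate whatever stays. Rab7 would behave like osmolality and dynein like the undiluted signal, giving a spurious gain.

Indeed, about half the Rab7 and flotillin can go, while dynein holds on and declusters. I'd see a false doubling, and transport could fail with no motor missing. The evidence from other labs is mixed, so I'll measure retention myself. After the last wash I'll match samples by optical density at 600 nm against bead standards, then blot all three proteins in the linear range and report each separately. Filipin staining should confirm that cholesterol has gone.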